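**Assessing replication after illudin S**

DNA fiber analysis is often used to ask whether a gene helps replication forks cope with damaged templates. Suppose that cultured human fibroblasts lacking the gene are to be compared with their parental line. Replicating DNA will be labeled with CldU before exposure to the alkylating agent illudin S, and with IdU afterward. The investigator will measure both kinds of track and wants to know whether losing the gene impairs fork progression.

The key choice is when to add IdU. It is customary to add it immediately, but with illudin S this can make a tolerance mutant look almost normal. In at least one SV40-transformed human fibroblast line, cells that cannot modify PCNA at lysine 164 (PCNA-K164R) show only slight shortening straight after treatment. When labeled 3 h after washout, their IdU tracks are significantly shorter than their pre-drug CldU tracks. Wild-type cells show no significant shortening at that time.

The default procedure therefore includes a wait.

1. Prepare drug and vehicle dishes of the test cells, wild-type cells and a deficient control.
2. Label with 25 µM CldU for 30 min, then wash.
3. Treat with 50 ng/ml illudin S or vehicle for 1 h.
4. Wash, and incubate in drug-free medium for 3 h.
5. Label with 250 µM IdU for 30 min, then harvest, spread and stain.
6. Compare IdU with CldU lengths in each sample. The pulses are 4 h apart, so do not require the colors to touch.

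PCNA-K164R or Polκ-depleted cells make suitable deficient controls. In the same fibroblasts, BRCA1 or RAD51 depletion produces no shortening on this schedule, and Polη loss does not sensitize to the drug, so none of those three will serve.

Three hours works in that line, although it has not been shown to be the best interval. Shortening may also reflect some fork collapse as well as slowing.

With a different line, dose or related drug, test wild type and the deficient control at waits of 0 and 3 h, each with drug and vehicle. The wait can be dropped if drug-dependent shortening separates them clearly and equally at both times, provided that any normal-looking mutant is retested with it. Otherwise, keep the 3 h wait, and accept a negative result for the gene only when the deficient control shows shortening.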